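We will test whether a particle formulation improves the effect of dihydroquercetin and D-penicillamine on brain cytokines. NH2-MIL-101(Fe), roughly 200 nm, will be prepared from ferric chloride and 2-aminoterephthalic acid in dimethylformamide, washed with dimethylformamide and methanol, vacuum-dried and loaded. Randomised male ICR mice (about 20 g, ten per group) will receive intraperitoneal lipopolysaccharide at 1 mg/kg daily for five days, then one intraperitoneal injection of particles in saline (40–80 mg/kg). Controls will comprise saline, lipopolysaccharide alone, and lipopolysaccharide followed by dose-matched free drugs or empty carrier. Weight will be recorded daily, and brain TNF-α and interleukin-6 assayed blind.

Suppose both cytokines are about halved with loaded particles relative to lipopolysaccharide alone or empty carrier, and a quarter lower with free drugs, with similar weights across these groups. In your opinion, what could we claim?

If the apparent advantage of the particles proved false despite satisfactory controls, the likeliest place to look would be dose matching, since no animal group verifies how much drug was in each syringe. The particles would have to carry substantially more drug than calculated, or the free preparation substantially less. However, estimating loading from supernatant depletion tends to count degraded or washed-off drug as loaded, which would give the free-drug group more and understate the advantage. Dihydroquercetin has limited water solubility and penicillamine can oxidise, but on a rough proportional response about half the free dose would have to be lost to explain the gap. That is unlikely with fresh, uniformly prepared doses. Better dissolution or stability after injection would be a real formulation benefit.

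The carrier is the other candidate, because iron, linker or residual solvent could affect inflammation and health. The empty-carrier group tests this directly. Loaded particles halve cytokines relative to both that group and lipopolysaccharide alone, so the carrier has little net effect on these readouts. Loading could alter iron release in a way that the empty carrier misses, but extra iron would more plausibly raise cytokines than halve them. Similar weights also argue against gross added toxicity, although weight is insensitive after a single dose.

The supportable claim is that, in this mouse lipopolysaccharide model at the dose and time tested, the particle formulation lowers brain TNF-α and interleukin-6 more than the same doses of free drugs, and the carrier alone does not explain it. The reduction is about 50% against 25%, leaving levels roughly a third below the free-drug group, provided that direct comparison holds. The result does not establish particle entry into the brain, synergy between the drugs or longer-term safety. Slower release or stronger suppression of peripheral inflammation could produce the same real improvement.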